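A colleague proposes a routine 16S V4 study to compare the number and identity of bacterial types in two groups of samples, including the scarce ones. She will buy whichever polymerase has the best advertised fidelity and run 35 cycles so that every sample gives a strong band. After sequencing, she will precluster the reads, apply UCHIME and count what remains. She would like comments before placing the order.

The analysis is conventional, but the PCR should be revised, because surviving chimeras will inflate her counts.

The main weakness is the basis for choosing the enzyme. Advertised fidelity concerns wrong bases. In V4 libraries from a simple mock after 30 cycles, Q5 and Phusion can be twice as accurate as AccuPrime and still give about eight chimeric reads per hundred, against one. Whether that ordering survives in diverse samples or separately optimised reactions remains open, which is a reason to test locally.

Her pipeline will not reliably make up the difference. In a simple community, preclustering at 2 nt can bring base errors down by an order of magnitude, but UCHIME may remove only half to nine tenths of the chimeras. Running 35 cycles adds to the burden, since the chimeric share grows with cycle number.

I recommend these changes.

1. She should add AccuPrime and KAPA HiFi as candidates, as both form few chimeras on a V4 mock. KAPA has the better base accuracy of the two, although complaints of weak product and primer dimers circulate by word of mouth.
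2. She should amplify a mock of known composition with all three enzymes at 35 and 30 cycles, record the yields and include the products in a routine run.
3. She should identify chimeras by comparison with all those the reference sequences could produce, for instance in mothur's seq.error. She should also tabulate UCHIME's misses and the error rate after denoising.
4. She should lower the cycle number further on representative samples until the product is only just sufficient. A strong band is unnecessary.

She should order a candidate if it gives clearly fewer chimeras at comparable yield with acceptable denoised errors, and otherwise order her original choice. In both cases, she should apply one enzyme and one reduced cycle number to both groups.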